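# Il7 reporter light and qPCR can disagree after T-cell transfer

When Rag1-deficient mice receive T cells, intestinal Il7 reporter light falls, whereas colonic Il7/β-actin rises modestly. The colon wall also thins, and its epithelium proliferates less. Light measures total reporter output and normalized qPCR measures a ratio, so treating either as expression per cell could give the wrong direction. Results differ between labs, and the divergence isn't established in the same animals or at the same time point, so check it in your own mice.

1. Give Rag1-deficient reporter mice 5×10^6 wild-type T cells (CD4+ and CD8+ combined). Compare them with untreated littermates at one time point, eight to twelve weeks later.

2. Run the check. Image each excised colon, then take matching segments for histology and Il7 qPCR against β-actin and two other validated references. If only the β-actin ratio rises, drop that reference. If the readouts diverge, don't substitute one for the other. If they agree, report that without inferring expression per cell. Differences within mouse-to-mouse scatter are inconclusive. This detects disagreement, but cannot distinguish higher expression per cell from a changed cell mixture.

3. Whatever the result, report light and relative mRNA separately, alongside epithelial measurements. For each mouse, measure wall thickness in six to eight areas and the Ki67-positive fraction in five to six crypts. This is workable, though it isn't shown to be better than alternatives and doesn't count IL-7-producing cells.

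4. If you need expression per cell, first try measuring nascent Il7 RNA in matched, sorted producer cells, and dividing the fold change in light by the fold change in producer number. Neither approach is validated here.

The dimming likely reflects loss of IL-7-producing epithelium, although that link isn't established. The cause of the mRNA rise remains open. T cells may consume IL-7 and so relieve its repression of its own gene. Alternatively, shorter crypts may leave a larger share of Il7-rich cells, or β-actin itself may change. Hosts lacking the IL-7 receptor start with a higher ratio that transfer doesn't change. They cannot separate these explanations, because they lack both the signaling and the epithelial overgrowth.

The pattern is known in Rag1-deficient C57BL/6 mice with commensal flora, using one reporter line and one reference gene. Overgrowth is weaker in the small intestine and in germ-free or antibiotic-treated mice, so effects may be smaller there. Whether it extends to other lymphopenia models or humans isn't established.

Choose matched imaging for total reporter output, and qPCR with validated references for abundance relative to tissue RNA. If your treatment changes tissue size or composition, measure sorted producers before claiming that expression per cell has changed.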